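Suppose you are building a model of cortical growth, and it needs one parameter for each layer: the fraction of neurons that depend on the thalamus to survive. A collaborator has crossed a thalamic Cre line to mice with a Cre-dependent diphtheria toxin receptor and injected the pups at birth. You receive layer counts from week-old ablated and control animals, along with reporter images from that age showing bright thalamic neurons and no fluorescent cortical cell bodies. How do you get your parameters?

Most people would enter each layer's fractional loss as its thalamic dependence, but that credits the thalamus with any neurons the toxin killed directly. Fluorescence can fade even though recombination is permanent, and very little receptor is enough to kill. Before fitting, ask for reporter sections from birth, and flag every layer with even faint label. Ask also for cell death staining on each day, because unintended killing can peak five or six days after injection and be over by the seventh. Leave the flagged layers' parameters unresolved until you have a thalamic lesion made without that driver.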